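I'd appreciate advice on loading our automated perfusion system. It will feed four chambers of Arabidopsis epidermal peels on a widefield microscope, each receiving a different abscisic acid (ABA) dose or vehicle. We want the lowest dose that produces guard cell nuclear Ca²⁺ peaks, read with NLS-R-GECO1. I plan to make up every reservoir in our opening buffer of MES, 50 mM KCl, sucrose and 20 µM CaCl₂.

Change the reservoir recipe. Guard cell nuclei in perfused Arabidopsis peels produce Ca²⁺ fluctuations in that buffer even at zero ABA, which would obscure your threshold. This activity depends on the 20 µM CaCl₂. Withholding it largely prevents the background, and peaks still appear after ABA.

Keep the complete buffer for the 3 h opening period in the light. Then supply all four chambers with the same buffer minus CaCl₂, without a chelator, and collect a 5 min baseline. Prepare every ABA dose and the vehicle in that second buffer too.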